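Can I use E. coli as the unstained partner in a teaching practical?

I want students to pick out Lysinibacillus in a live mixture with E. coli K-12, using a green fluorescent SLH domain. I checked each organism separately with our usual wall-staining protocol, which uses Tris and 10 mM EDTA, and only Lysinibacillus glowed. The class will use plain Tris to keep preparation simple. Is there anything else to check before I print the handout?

Yes, stain both organisms in plain Tris first. Your E. coli result doesn't yet tell you what the class will see.

It is natural to think that a cell which stays dark after permeabilization must also be dark when intact. However, EDTA permeabilizes by releasing lipopolysaccharide, and it can take surface ligands away in the process. An SLH domain can bind untreated E. coli and fail to bind it in EDTA. Gram-positives can lose labeling too, possibly through S-layer disruption. This rests on limited microscopy, and the ligands haven't been identified, so test your own probe.

Halve each culture, add EDTA to one half, and stain and wash them identically. Image at the same exposure, counting only cells that look whole in phase contrast. Include the fluorescent tag alone and a binding-site mutant that you have shown to be inactive on the domain's native host.

If E. coli is dark both ways, use that strain. If it glows only in plain Tris while the controls stay dark, your probe recognizes it. Choose another partner and give it the same paired test.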